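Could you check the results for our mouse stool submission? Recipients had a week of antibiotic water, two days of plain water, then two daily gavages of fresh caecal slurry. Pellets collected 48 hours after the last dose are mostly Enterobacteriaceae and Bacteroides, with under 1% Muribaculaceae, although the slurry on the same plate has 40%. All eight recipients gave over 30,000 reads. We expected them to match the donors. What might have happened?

Most likely you sampled too early. A gavaged community takes about a week, sometimes longer, to resemble the donor's. Enterobacteriaceae and Bacteroides grow quickly in an antibiotic-cleared gut and often dominate for the first few days, while Muribaculaceae establish later. Your read depth is ample, and the 40% in the slurry shows that the extraction and sequencing can detect them.

The next possibility is antibiotic carryover. Two days of washout is usually enough, but poorly absorbed drugs such as vancomycin can linger in the enlarged caecum, and mice take them in again by eating old pellets. Next time, provide clean cages both when the antibiotics stop and at the first gavage.

The slurry may also have lost viability, since sequencing counts dead cells too and oxygen exposure favours the groups you found. Prepare it at about 100 mg/ml in pre-reduced PBS with 0.05% cysteine, and give 150 to 200 µl within 15 to 30 minutes. Three to five doses over a week or two, plus soiled donor bedding, give slower colonisers more chances.

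The quickest way to tell is to resample the same mice at 7, 14 and 21 days after the last dose, alongside donor pellets, which are a fairer reference than caecal contents. If donor Muribaculaceae climb and Enterobacteriaceae fall towards 1% or less, it was just timing. Meanwhile, check whether the dominant sequence variants also occur in the slurry. Matching Bacteroides suggest that the transfer has started to take, while variants found only in pretreatment pellets, if you kept any, point to regrowth. Total 16S qPCR cannot confirm engraftment, because load recovers within days even without a transfer.

I would hold off on any downstream experiment until then. If donor Muribaculaceae are still scarce at three weeks, redose without further antibiotics, or co-house female recipients with female donors for two to three weeks. Verify either, since gavage between colonies can fail in one direction and co-housing may not fix that. Even a good transfer will give a close resemblance rather than an exact match.

If speed matters next time, pilot pairing each female recipient with an untreated female donor a day after antibiotics end, which can give a donor-like community in about a day.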